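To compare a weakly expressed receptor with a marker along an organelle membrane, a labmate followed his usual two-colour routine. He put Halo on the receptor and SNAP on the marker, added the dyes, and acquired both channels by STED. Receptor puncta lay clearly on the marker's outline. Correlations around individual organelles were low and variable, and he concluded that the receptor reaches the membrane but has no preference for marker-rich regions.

Only the first half of his conclusion is supported. A few puncta can reveal a protein's location without providing a profile fit for correlation. Only some molecules carry dye, and each STED spot contains few molecules and photons, so chance detection dominates and weakens r.

He should move Halo to the marker, since it tends to label more densely than SNAP, and reserve STED for that channel. The receptor should become a GFP fusion imaged confocally, before or interleaved with STED. This choice reflects observed signal quality rather than a measured bias, so he should test it where expression is lowest.

With registration checked, he can draw contours on the marker, read both intensities along them, and calculate Pearson's r per organelle. The distribution belongs beside receptor brightness and circularly shifted controls, with growth time and organelle size matched. He should also compare exposed membrane with contacts, where unresolved neighbours can inflate r.

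The answer will hold at about 250 nm resolution. Low values from dim or smaller organelles cannot demonstrate independence.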